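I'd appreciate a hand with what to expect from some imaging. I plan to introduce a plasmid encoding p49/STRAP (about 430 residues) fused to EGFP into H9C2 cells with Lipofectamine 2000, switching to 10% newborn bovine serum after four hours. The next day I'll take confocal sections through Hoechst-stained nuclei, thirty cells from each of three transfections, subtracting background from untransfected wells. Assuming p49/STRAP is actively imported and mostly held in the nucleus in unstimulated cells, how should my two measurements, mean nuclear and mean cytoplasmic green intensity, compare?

Your 430 residues contribute roughly 48 kDa and EGFP adds 27 kDa, giving a fusion of about 75 kDa. A protein of that size passes through nuclear pores only slowly without help, so its distribution should follow the import and retention of p49/STRAP. Import takes place over minutes to tens of minutes, which leaves ample time for accumulation by the next day. Newly made protein awaiting import will add only a modest cytoplasmic signal.

One might wonder whether transient expression could overload import or nuclear retention and leave the fusion in the cytoplasm. To erase the difference, that would have to happen in most of the cells you measure. Nuclear import has a high capacity, and although the very brightest cells may show more cytoplasmic signal, this would tend to narrow the ratio in a few cells without reversing the result across ninety.

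The measurement also suits the question. Confocal sections through the Hoechst-stained nucleus exclude most fluorescence from above and below it, and your untransfected wells account for autofluorescence. Mean intensity reflects local concentration, so the larger volume of the cytoplasm does not count in its favour. Calculate a background-subtracted nuclear-to-cytoplasmic ratio for each cell, which allows for differences in expression, and summarise each transfection separately to give three independent replicates.

Mean nuclear green intensity should be clearly higher than mean cytoplasmic intensity, probably by severalfold as a rough expectation. You should see bright green nuclei coinciding with the Hoechst signal against faint cytoplasm, with an average ratio well above one in all three transfections.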